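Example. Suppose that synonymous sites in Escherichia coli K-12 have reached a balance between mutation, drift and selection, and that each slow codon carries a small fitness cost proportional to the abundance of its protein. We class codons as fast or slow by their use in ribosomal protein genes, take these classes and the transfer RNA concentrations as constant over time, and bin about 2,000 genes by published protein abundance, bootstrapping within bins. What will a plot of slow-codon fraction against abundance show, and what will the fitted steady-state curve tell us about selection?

Treat each site as switching between a fast and a slow state. Let u be the mutation rate from fast to slow and v the reverse rate. A slow codon in a protein of abundance A costs s = cA. In a haploid population of effective size N, selection favours fixation of the fast codon over the slow one by a factor of about exp(2Ns), so the steady-state slow fraction is

f(A) = 1 / [1 + (v/u) exp(2NcA)].

When 2NcA is much less than one, drift overwhelms selection and f approaches the mutational value, u/(u + v). As 2NcA approaches and passes one, slow codons become progressively rarer.

Defining fast codons from ribosomal protein genes might seem circular, since those abundant proteins must then score well. However, they make up only about 55 of the 2,000 genes and sit mostly in the highest bins. They can deepen the final drop, but cannot create a trend across the other genes, whose codons played no part in the definition. With roughly a hundred genes per bin, giving tens of thousands of codons, the bootstrap intervals should be small compared with the overall decline.

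The plot will therefore show slow-codon fraction falling with abundance. On a logarithmic abundance axis, it will be nearly flat among scarce proteins and then bend downward among abundant ones. The fitted plateau estimates the mutational bias, and the position of the bend estimates Nc, the cost per unit abundance scaled by population size. Obtaining c itself requires an independent estimate of N. Under this model, codon choice is nearly neutral in weakly expressed genes, while in highly expressed genes a cost of order 1/N per codon is enough to deplete slow codons substantially.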